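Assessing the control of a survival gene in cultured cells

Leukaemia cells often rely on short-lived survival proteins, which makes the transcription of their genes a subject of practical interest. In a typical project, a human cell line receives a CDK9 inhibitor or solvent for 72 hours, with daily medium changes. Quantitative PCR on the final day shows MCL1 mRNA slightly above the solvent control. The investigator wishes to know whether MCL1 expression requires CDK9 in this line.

An endpoint value cannot answer this question, because an initial fall can disappear in two ways. First, the transcript can rebound during continued inhibition. In human cancer cells, MCL1 can drop within hours and return within a day while phosphorylation of CDK9's target, Ser2 of RNA polymerase II, stays low. Second, inhibition itself can fade despite fresh drug. Zebrafish larvae in flavopiridol can regain phosphorylation by four days of age, as Cdk9 protein rises and gata4 changes from reduced to elevated. Evidence for that second route is limited and may not carry over to cultured cells, so establish the timing directly.

1. Harvest treated and solvent cultures in parallel at, for example, 2, 4, 8, 24, 48 and 72 hours. Split each harvest for RNA and protein. The first few hours matter most and should be kept if the design must shrink.
2. Measure MCL1 mRNA throughout. Blot for phospho-Ser2, CDK9 and a loading control. Include total polymerase II, without which loss of phosphorylation cannot be distinguished from loss of polymerase.
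3. At each time, calculate R = normalised phospho-Ser2 in treated cells ÷ normalised phospho-Ser2 in matched controls. A climb towards one suggests adaptation. Compare CDK9 abundance with R, but treat it only as a clue, since the protein can be unchanged or lower in treated mammalian cells.
4. Read the direction of regulation from the earliest RNA for which R is clearly below one. A fall suggests that CDK9 supports expression. Regard a subsequent rise as possible rebound. Low R at harvest makes escape from inhibition unlikely but does not exclude transcript rebound.
5. Check the direction by depleting CDK9 genetically, because inhibitors can affect other kinases. Quantify the remaining protein, since a large loss of mRNA may remove little of it.

Where only the final sample is available, describe the result as a response to prolonged exposure. State that activity may have returned, that the change may be compensatory, and that the effect of low CDK9 activity remains undetermined.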